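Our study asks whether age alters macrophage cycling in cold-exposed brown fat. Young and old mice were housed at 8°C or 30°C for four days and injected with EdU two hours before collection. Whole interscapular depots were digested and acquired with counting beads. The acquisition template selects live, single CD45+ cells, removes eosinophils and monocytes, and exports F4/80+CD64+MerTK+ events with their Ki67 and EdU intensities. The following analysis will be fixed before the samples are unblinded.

The usual analysis reports Ki67 or EdU in an F4/80+ gate as macrophage proliferation, and it can overstate division when F4/80 alone defines the cells. Cold expands monocyte-derived dendritic cells that share this marker, and limited transcript evidence places most immune cycling in dendritic cells. Our exported events already require both CD64 and MerTK, which excludes that population. We will therefore apply the usual analysis to the gate as it stands.

1. We will inspect each file for stable acquisition, correct compensation and adequate event numbers. Any exclusions will be recorded while group labels remain hidden.

2. We will set the Ki67 threshold with a fluorescence-minus-one control and the EdU threshold with cells from an uninjected mouse taken through the detection reaction. The same rules will apply to every group.

3. For each mouse, we will divide EdU+ macrophages by total macrophages. This is the primary outcome, because a short pulse mainly captures cells copying their DNA within the tissue. The Ki67+ fraction will be a supporting outcome.

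4. We will calculate macrophages per depot as macrophage events divided by bead events, multiplied by beads added, and divided by the fraction of the digest stained. Multiplying by the EdU+ fraction will give labelled macrophages per depot.

5. We will model each outcome using age, temperature and their interaction, treating each mouse as one observation. The interaction will test whether the response to cold differs with age, and estimates will carry 95% confidence intervals.

6. We will report a rise in EdU labelling as increased macrophage proliferation. If counts rise without increased labelling, we will report accumulation with no detected increase in cycling on day four. Neither result will be used to quantify recruitment, which this experiment does not trace, or to rule out division on other days.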